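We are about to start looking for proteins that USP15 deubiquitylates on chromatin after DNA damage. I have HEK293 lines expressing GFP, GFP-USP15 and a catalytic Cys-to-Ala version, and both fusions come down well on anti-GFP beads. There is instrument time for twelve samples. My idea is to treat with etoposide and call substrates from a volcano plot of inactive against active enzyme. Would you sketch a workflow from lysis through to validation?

Make wild type your main bait, and do not let that volcano plot decide what counts. A Cys-to-Ala mutant can lose substrates, probably because free ubiquitin occupies its active site, so real targets may land on the side you meant to ignore.

1. Allocate four replicates to each of your three lines.
2. Lyse with 0.5% NP-40 and 20 mM N-ethylmaleimide to preserve ubiquitylation. Digest with Benzonase at low salt, then extract and wash at 300 mM NaCl. Treat these as starting conditions for USP15.
3. Blot a pilot for ubiquitin without running the 8–17 kDa region off the gel. Heavy mono- or di-ubiquitin specific to the mutant warns of plugging, whereas a high smear fits trapping. If the trap fails, carry on with wild type.
4. Test wild type against GFP and mutant against GFP separately, beginning at twofold enrichment and a 5% false discovery rate. Retain every protein that passes either test. This step matters most, because validation cannot rescue a discarded substrate.
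5. Divide each hit's intensity by that of its bait and calculate log2(mutant/wild type). Positive values point to trapping, negative values suggest that binding needs an intact or vacant site, and values near zero exclude nothing. Keep reproducible wild-type-only proteins even though they have no finite ratio, and favour them if the pilot suggested plugging.
6. Verify interactions by reciprocal and endogenous immunoprecipitation, adding ethidium bromide to check whether DNA bridges them.
7. Purify each candidate from damaged cells, strip its partners with 1 M NaCl, incubate with recombinant USP15 or tag alone, and blot for ubiquitin. Read knockouts cautiously, since losing the enzyme could also disturb chromatin retention and thus ubiquitylation itself.

The warning rests on qualitative evidence from a single enzyme. Other inactive deubiquitylases do trap, and wild type can miss brief encounters, so both baits deserve their instrument time.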